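A neuroanatomist might assume that an untraced neuron doesn't project to the injection site. But in developing cortex, small injections aimed at descending axons miss the earliest-born neurons, so classifying by absence of label can get birth order backwards.

A cell biologist might assume that plasmids mixed together are expressed together. With three or more, many cells express only some, for unknown reasons, and output is underestimated. Both researchers credit a tool with more reach than it has.

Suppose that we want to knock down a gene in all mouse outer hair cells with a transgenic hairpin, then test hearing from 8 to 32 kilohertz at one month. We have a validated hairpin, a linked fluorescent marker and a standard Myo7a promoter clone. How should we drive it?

Use the clone, and basal outer hair cells become our untraced neurons. They would keep the gene working, and spared high-frequency hearing could persuade us that they don't need it.

You see, that promoter follows only the canonical isoform. It's strong in inner hair cells, weak in apical outer hair cells and essentially off in basal ones, which probably have another start site. Selecting expressing cells, as you can in a dish, is impossible in a hearing test. So replace it, perhaps with CAG and a loxP-flanked stop, crossed to Atoh1-Cre. At one month, score the marker against MYO6 in both hair cell types in every turn, and confirm knockdown in basal outer hair cells.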